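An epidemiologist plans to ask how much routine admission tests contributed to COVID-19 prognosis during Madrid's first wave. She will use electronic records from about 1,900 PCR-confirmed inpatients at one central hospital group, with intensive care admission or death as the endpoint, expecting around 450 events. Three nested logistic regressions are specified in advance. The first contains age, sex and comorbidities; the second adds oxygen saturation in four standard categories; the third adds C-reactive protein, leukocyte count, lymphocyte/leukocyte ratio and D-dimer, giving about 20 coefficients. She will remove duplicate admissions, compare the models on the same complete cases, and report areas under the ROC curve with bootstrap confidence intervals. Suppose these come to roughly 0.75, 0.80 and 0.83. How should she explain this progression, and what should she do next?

Adding predictors tends to raise apparent performance, so overfitting needs sizing first. About 450 events for 20 coefficients gives 22 events each, in prespecified models. Optimism should be roughly 0.01 in total, and only a fraction of that belongs to the four laboratory terms, against their gain of 0.03. Even losing a third of patients to missing tests would leave about 15 events per coefficient, although the remainder might be less representative.

Local practice is another consideration. Intensive care beds ran short during the first wave, and admission thresholds varied. However, the combined endpoint still captures patients who died without a bed, and age, hypoxaemia and inflammation should predict deterioration across hospitals. Local differences are more likely to shift absolute risks than erase the progression.

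The progression can therefore be read as real, incremental prognostic information. Background characteristics discriminate reasonably well, saturation adds about 0.05 by capturing respiratory compromise, and blood tests add a modest 0.03 by reflecting inflammation and coagulation. Each gain is conditional on what was entered earlier. She should next report paired bootstrap intervals for the differences, correct for optimism, check calibration and compare included with excluded patients. Validation at another hospital should precede clinical use, with similar or slightly lower discrimination expected.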